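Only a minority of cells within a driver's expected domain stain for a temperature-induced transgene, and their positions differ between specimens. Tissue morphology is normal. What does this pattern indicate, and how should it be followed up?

This most often indicates that induction is only just over threshold. With Gal80ts in wing discs, as little as two hours at 29 °C can label single, well-separated cells, probably because cells escape repression at different times. Varying positions argue against a fixed subdomain of the driver, and normal morphology makes major toxicity less likely.

The best first test is a time course with unshifted siblings. For Gal80ts, try 2, 3, 6, 12 and 24 hours at 29 °C, checking the temperature inside the vial. Include a UAS nuclear reporter if you can.

- If the domain fills in, it was early induction. Use 16 to 24 hours routinely, or try 30 to 31 °C if time is tight.
- If both reporter and transgene stay patchy, suspect a variegating driver and try a fresh stock or another driver.
- If the reporter is uniform but the transgene stays patchy, suspect insertion silencing or an unstable protein near the detection limit. Try another insertion or more sensitive staining.
- If unshifted animals look the same, repression is leaky. Keep them strictly at 18 °C or add a second Gal80ts copy.

In a heat-shock FLP-out system, random clones are expected, and a longer shock gives more.

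Early on, membrane or secreted proteins may appear as ER dots around the nucleus, easily mistaken for endosomes, so judge final localisation only after longer induction. To use the sparse labelling to follow trafficking in single cells, return the animals to 18 °C and fix at intervals over the next few hours.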